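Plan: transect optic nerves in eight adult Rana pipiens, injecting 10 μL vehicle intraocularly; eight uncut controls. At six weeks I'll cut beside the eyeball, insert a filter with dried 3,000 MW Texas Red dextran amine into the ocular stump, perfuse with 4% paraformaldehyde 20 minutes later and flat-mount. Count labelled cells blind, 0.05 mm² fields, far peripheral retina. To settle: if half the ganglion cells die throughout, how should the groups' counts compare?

I'm counting cells that the tracer has reached, so I first need to ask whether it can get there. Filling with small dextrans is fast in embryos, larvae and other small preparations, where cell bodies lie very close to the cut. A short incubation silently relies on that short path. An adult leopard frog has a large eye, and its mostly thin, unmyelinated ganglion cell axons run roughly 5 mm or more from the stump to the far periphery.

A 3,000 MW dextran spreads along axons at roughly 2 mm per hour, and active retrograde transport in a frog at room temperature is of a similar order. Twenty minutes therefore gives something under a millimetre or so, even with immediate uptake. Transport would need to be several times faster just to reach the peripheral cells, and they would then need time to accumulate visible dye. Fixation stops the process well before that.

Could incomplete labelling cancel between the groups? If a similar, substantial fraction of axons took up dye, I could still recover the survival ratio, and a fresh, complete cut beside the eye should give reasonable access in both groups. But a travel time that is too short leaves almost nothing to compare. Any rare labelled cells would reflect unusually fast filling, which regeneration could itself alter.

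I therefore expect counts near zero in both groups, with dye largely confined to the stump and the region around the disc, rather than the 1:2 ratio that the cell loss should give. I would allow about 48 hours between application and perfusion, first checking in uncut animals that peripheral counts have reached a plateau and confirming complete filling in an operated retina. With that change, the transected group should show about half the control density.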